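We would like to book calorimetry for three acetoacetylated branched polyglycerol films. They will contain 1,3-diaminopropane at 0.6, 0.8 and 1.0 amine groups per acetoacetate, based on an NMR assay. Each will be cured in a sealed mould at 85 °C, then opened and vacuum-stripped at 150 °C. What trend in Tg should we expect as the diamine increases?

Evaporation of this volatile amine during curing would be the usual concern, but your sealed moulds take care of that.

A rising dose also raises the possibility of overshooting, where losses overtake gains. Ultraviolet mutagenesis in bacteria can weaken at high doses, probably because killing removes the mutants. The corresponding downturn with 1,3-diaminopropane needs surplus amine, which leaves many molecules attached at just one end. These probably close into six-membered aminals that survive stripping and make no crosslinks. Your series stops at stoichiometry, so it has no surplus and stays below the peak near 1.2.

Expect Tg to climb from the first film to the third as more chains are joined. Prepare them as described and send them over. We will use our ordinary heat, cool and reheat program, and report each transition's midpoint and width.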